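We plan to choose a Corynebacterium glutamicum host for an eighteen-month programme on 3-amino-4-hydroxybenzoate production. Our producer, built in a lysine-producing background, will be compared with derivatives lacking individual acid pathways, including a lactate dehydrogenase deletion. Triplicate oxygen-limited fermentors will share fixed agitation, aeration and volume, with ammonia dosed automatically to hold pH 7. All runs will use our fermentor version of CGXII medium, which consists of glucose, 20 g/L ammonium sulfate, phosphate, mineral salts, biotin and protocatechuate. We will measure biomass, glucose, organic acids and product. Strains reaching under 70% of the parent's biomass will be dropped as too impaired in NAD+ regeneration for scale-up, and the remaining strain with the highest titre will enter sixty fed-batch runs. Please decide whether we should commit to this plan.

The decision that is hard to undo is the 70% cutoff, so let's ask whether low biomass here would really mean an intrinsic failure to regenerate NAD+. CGXII was designed for aerobic growth of strains that make all their own building blocks, and we are changing both the oxygen supply and the strain.

Could ammonia dosing starve the mutants, since less acid means less base? I doubt it. The ammonium sulfate supplies about 4 g/L of nitrogen, enough for over 30 g/L of cells, and ammonium uptake itself triggers dosing. Fixed agitation seems acceptable too, because it gives every strain a similar oxygen supply.

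What does a cell do without lactate dehydrogenase, though? From what I know of this organism, it leans on succinate formation, which requires carbon dioxide fixation. Our recipe has neither bicarbonate nor the urea of standard CGXII, and sparging strips carbon dioxide. That could penalise the mutant more than a dense fed-batch would, although respiration should replace some of the loss.

Then there is the lysine background. Classically bred lysine producers often have complete or leaky requirements for leucine, homoserine or vitamins such as pantothenate, and our medium supplies none of these. I don't know this strain's genotype. An absolute requirement would be obvious because the parent would fail too. A leaky one is more dangerous, since the parent could get by while a deletion that disturbs pyruvate metabolism, under oxygen limitation, tips it into poor growth. We would label that a redox defect when a cheap supplement could cure it. Our measurements would not separate those explanations, and the lactate mutant, which stops wasting carbon, is a plausible best producer.

So I would not commit yet. Let's first run the parent and lactate mutant under the planned oxygen limitation, with and without an amino acid and vitamin supplement, crossed with added bicarbonate. Rescue is a real possibility, though far from certain. If it occurs, we compare all strains in the corrected medium, and otherwise we proceed with the original screen before starting the sixty runs.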